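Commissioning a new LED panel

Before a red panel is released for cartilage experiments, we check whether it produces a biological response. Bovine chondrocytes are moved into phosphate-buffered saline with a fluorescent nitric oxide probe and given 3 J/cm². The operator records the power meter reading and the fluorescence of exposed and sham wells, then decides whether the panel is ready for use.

1. Supplement the saline with 8 mM sodium pyruvate. Without respiratory fuel, a working panel can appear to do nothing.
2. Accept no untested substitute. Succinate can turn a modest increase into a decrease.
3. First run pyruvate, plain saline and any proposed alternative on one plate, with shams for each. The supporting evidence covers only retinal pigment epithelial cells, so chondrocytes need checking.
4. Calculate 100 × (exposed − sham)/sham separately by buffer, because pooling could cancel opposite responses.
5. If shams are dim and nothing rises, repeat with pyruvate before blaming the panel.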